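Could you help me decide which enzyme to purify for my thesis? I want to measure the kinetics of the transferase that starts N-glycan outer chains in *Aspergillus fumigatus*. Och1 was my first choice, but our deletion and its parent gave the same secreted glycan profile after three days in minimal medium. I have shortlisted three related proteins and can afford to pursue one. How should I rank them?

Keep Och1 at the top until you have repeated the comparison in Sabouraud broth. The wild type makes detectable Och1-dependent glycans there but not in minimal medium, so your deletion probably had nothing to remove. Switching proteins now could cost you the right candidate.

Grow the parent, the deletion and, if available, a *gpdA*-driven complemented strain in both media for three days at 37 °C. Share one batch of broth and process a sterile portion as a blank. Profile total secreted protein, reading well beyond your Man9 standard.

Then let the pattern decide. Parent peaks that are absent from deletion and blank and restored by complementation support purifying Och1. Extra peaks confined to the constitutive strain also show that it is active, but probably uninduced in your parent. If all three strains match in both media, check expression before turning to the relatives.

This medium effect is established in only one background, so your repeat matters. Confirm outer chains by mass spectrometry and mannosidase digestion before ordering assay substrates.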